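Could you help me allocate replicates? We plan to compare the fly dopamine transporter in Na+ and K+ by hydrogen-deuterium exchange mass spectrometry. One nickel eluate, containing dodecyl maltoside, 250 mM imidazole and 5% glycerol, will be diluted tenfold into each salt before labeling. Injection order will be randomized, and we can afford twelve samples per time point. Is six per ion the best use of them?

Instrument drift is the usual worry in a long series, but your randomized order keeps it from systematically favoring either ion.

I would think harder about the purification additive that travels into both arms. A shared ingredient subtracts out only when both states respond to it equally. If just one responds, that response enters every replicate, and more replicates only make the wrong answer more precise. Your samples will equilibrate in 25 mM imidazole, and any extra uptake it causes in K+ alone would be credited to potassium.

Equal carryover does fail to cancel in detergent-solubilized human serotonin transporter. For unknown reasons, imidazole raises its exchange in K+, including in transmembrane helices 10 and 12, while doing little in Na+. For your protein this is only a suspicion, but your twelve samples can test it.

Dialyze into each salt, holding detergent and lipids constant, and confirm ligand binding. Then run four conditions in triplicate: each ion alone, and each with imidazole added back at matched pH, at the concentrations that dilution would leave during equilibration and labeling. For every peptide and time, compare the K+ minus Na+ difference with and without imidazole, and assign to the ions only what persists without it.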